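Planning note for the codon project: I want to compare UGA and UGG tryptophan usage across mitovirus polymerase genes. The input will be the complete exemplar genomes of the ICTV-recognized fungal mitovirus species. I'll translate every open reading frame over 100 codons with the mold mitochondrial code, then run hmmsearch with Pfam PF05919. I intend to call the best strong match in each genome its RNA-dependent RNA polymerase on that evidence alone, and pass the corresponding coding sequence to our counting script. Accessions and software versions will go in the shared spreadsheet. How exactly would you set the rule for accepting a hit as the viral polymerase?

Could a strong match in these genomes be anything but the polymerase? I don't see a likely alternative. Fungal mitoviruses have small genomes that typically carry one long reading frame, and it encodes that enzyme. PF05919 is the mitovirus polymerase family. Mitovirus-derived fragments in host genomes would matter in a search of raw assemblies, but your inputs are recognized viral exemplars.

Could translation split the gene? The mold mitochondrial code, table 4, reads UGA as tryptophan, so the frame should stay whole. It also handles genes that use only UGG. These viruses generally end the gene with UAA or UAG, and both remain stops.

Could the search favor one codon over the other? It cannot do so directly. Both become W before HMMER sees the sequence. Your script then returns to the nucleotides, so the distinction is preserved.

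What about divergent species? They may score lower or align to only part of the profile. That argues against a strict coverage cutoff, which could discard real polymerases. Chance frames just over 100 codons are very unlikely to outscore the true gene. A genome with no match would also be an obvious gap in the output.

Which threshold makes sense? E-values shift with the number of sequences searched. Pfam's curated gathering threshold uses bit scores, so it stays fixed for a given profile version.

I would run hmmsearch with its gathering threshold option and accept the passing frame with the highest full-sequence bit score in each genome. Where nested starts share a stop, treat them as one candidate and use the same start convention throughout. Send the whole coding sequence to the counter, and record any genome without a passing hit as uncalled. I am very confident that this evidence is enough for this set. Go ahead as planned.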